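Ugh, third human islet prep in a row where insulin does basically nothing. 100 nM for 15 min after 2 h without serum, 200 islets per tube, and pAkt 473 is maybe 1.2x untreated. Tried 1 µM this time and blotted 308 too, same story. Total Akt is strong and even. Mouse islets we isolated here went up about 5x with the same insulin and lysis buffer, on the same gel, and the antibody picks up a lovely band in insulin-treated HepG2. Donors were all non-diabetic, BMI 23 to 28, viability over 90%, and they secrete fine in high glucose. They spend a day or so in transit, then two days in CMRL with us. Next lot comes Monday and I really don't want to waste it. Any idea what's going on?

My best bet is that the islets have become insulin resistant, which viability and secretion can miss. Your controls largely clear the reagents. There are three possibilities:

- Isolation, transit and culture may leave mTOR/S6K1 chronically active, even with non-diabetic donors. This inhibits IRS proteins below the receptor, so more insulin or IGF-1 may not help. Labs differ on this, so test it in yours.
- Their own insulin is accumulating. Two hundred islets in a tube can reach nanomolar levels, and human islets secrete even at CMRL's 5.5 mM glucose. Starve for two hours in a dish with 5 to 10 mL Krebs, 2.8 mM glucose and 0.1% BSA, changing it halfway and just before stimulation.
- The shipping medium or CMRL contains insulin. ITS supplements can supply around 1 µM, enough to desensitise signalling. Check both recipes, and wash into insulin-free medium on arrival.

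Before Monday, order MSDC-0160, which damps mTOR, and compare untreated human and mouse pAkt/total Akt on your existing blot. A high human baseline supports ongoing stimulation, while a low one favours resistance.

Rest the new lot overnight and pick 150 small islets without dark centres per condition. Give vehicle, 100 ng/mL IGF-1, MSDC-0160 or both for 90 minutes in CMRL with 10% serum, trying 10, 20 and 50 µM if tissue allows. If only the combination raises both Akt sites and phospho-S6 falls, that supports feedback and gives you a positive control.

Also try the new starvation with vehicle, 100 nM insulin, IGF-1, or 100 nM wortmannin for the final 30 minutes. If wortmannin erases a strong basal band, PI3K was already active. If either ligand works alone, you can skip MSDC-0160.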